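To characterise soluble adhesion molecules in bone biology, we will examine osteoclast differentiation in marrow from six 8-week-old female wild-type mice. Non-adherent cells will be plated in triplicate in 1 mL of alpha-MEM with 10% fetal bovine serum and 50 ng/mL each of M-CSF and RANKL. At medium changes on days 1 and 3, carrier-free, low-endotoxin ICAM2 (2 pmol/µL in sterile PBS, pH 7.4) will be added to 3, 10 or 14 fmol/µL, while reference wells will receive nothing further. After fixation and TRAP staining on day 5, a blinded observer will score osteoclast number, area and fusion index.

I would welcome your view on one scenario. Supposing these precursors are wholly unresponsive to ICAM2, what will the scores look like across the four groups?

In this assay, M-CSF keeps marrow precursors alive and proliferating, while RANKL drives them to become TRAP-positive cells that fuse into multinucleated osteoclasts. Every well receives the same amounts of both, so ICAM2 can change the scores only through its own activity or through something added with it. The preparation is carrier-free and low in endotoxin, which leaves the PBS that the reference wells do not receive.

The stock is 2,000 fmol/µL, so reaching 3, 10 and 14 fmol/µL in 1 mL takes about 1.5, 5 and 7 µL. Even the highest dose adds only 0.7% of the well volume, and this does not build up when the medium is replaced. It lowers serum and cytokine concentrations by the same fraction, taking RANKL from 50 to about 49.7 ng/mL. PBS is isotonic and at physiological pH, and its phosphate adds roughly 0.07 mM to the approximately 1 mM already in the medium. These changes are too small to shift differentiation detectably against normal variation between wells.

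If the precursors are unresponsive to ICAM2, osteoclast number, area and fusion index should therefore be essentially the same in all four groups, with no dose trend. Each group should contain plenty of TRAP-positive multinucleated cells by day 5. Absolute scores will differ among the six mice, but within each mouse the triplicate means for the three doses should scatter around the reference value.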